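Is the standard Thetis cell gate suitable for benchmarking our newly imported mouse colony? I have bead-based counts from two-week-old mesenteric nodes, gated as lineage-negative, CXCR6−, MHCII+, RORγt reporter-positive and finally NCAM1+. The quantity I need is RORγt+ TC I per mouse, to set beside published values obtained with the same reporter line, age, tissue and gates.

Keep your gate, and label the result "RORγt+ TC I". Reporter gating misleads when someone wants total TC I, because these cells express so little RORγt that roughly half can go undetected. A total requires counting lineage-negative, CXCR6−, MHCII-high, NCAM1+ cells with or without signal. You have specified the reporter-positive population, however, and the published values use that same definition, so nothing you intend to measure is being excluded. Set the cutoff on a non-reporter animal and compare your counts directly, without any correction factor.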